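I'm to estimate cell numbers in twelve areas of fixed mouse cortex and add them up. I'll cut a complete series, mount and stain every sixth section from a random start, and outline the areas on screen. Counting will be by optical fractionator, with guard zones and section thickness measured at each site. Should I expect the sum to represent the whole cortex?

Shrinkage is the obvious worry, but I'm sampling a known fraction of the measured thickness, which allows for it.

Building a total from subdivided tissue does bring another problem to mind. Cortex cut into fragments for isotropic fractionation can come up 25-30% short, probably because small losses mount as pieces are trimmed and transferred. That requires a count that depends on collecting those pieces.

My areas are separated only by lines on a screen, and the cells are counted where they lie. There are no fragments to collect. Provided my twelve outlines cover the cortex without gaps or overlaps, I expect the sum to estimate the whole within normal sampling error, so I'll apply the usual sampling fractions and no recovery multiplier.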